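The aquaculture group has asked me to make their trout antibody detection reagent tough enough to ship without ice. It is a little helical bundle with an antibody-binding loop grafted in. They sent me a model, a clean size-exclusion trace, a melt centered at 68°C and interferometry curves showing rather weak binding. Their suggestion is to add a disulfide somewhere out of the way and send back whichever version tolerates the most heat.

I cannot count on any site being out of the way. Even this stable bundle might have splayed helices, and pinning the two that carry the loop at their far ends could boost affinity upwards of tenfold, more than a crosslink beside the loop might. Ranking by heat tolerance would miss that.

I will make that distant variant, a junction variant and one tethering the loop to the other helix. Distant sites have only a sparse track record, so I will measure every monomer against the original, pick by KD and off-rate, and then check shipping stability.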